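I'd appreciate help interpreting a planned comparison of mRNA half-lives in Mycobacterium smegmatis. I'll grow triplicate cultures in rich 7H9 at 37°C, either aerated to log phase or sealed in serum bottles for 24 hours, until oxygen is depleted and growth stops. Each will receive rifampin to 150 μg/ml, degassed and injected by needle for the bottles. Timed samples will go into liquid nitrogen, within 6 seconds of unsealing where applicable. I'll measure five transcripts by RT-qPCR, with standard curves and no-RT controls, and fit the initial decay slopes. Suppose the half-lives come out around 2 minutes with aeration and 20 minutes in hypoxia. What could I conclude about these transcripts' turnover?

The comparison assumes that rifampin stops transcription in both conditions, and nongrowing, hypoxic cells could take it up less readily. Continued synthesis would then look like stability. But consider how much you would need. Starting near steady state, the initial slope is roughly the true decay rate multiplied by the fraction of synthesis blocked. For a 2-minute half-life to appear as 20 minutes, about 90% of transcription would have to continue. That is unlikely at 150 μg/ml, well above the inhibitory concentration, and the drug needs no oxygen or metabolic activation to bind RNA polymerase. Tolerance to killing in nongrowing cells does not imply that transcription escapes inhibition. Slower entry would more likely give a shoulder followed by a steep fall, so sample the bottles long enough to distinguish that from sustained slow decay.

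The bottles also differ in being unsealed before freezing, which could restart metabolism. Six seconds is very short, though. Even an instant return to the aerated decay rate would remove only about 3% of a transcript, and a similar loss at each time point would leave the slope unchanged. Degassing the drug deals with the earlier opportunity for reoxygenation.

Finally, RNA recovery and transcript abundance may differ between the two states. A constant difference does cancel here, because each slope comes from samples within one condition. Your standard curves and no-RT controls cover amplification efficiency and any DNA background that might flatten the weaker hypoxic signals.

You could therefore conclude that these five transcripts are substantially stabilized, by roughly tenfold, in hypoxic, growth-arrested cells compared with aerated log-phase cells. The exact factor is approximate, as with any rifampin chase. The result would not establish that all mRNAs behave this way, or separate oxygen loss itself from the accompanying growth arrest and energy limitation.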